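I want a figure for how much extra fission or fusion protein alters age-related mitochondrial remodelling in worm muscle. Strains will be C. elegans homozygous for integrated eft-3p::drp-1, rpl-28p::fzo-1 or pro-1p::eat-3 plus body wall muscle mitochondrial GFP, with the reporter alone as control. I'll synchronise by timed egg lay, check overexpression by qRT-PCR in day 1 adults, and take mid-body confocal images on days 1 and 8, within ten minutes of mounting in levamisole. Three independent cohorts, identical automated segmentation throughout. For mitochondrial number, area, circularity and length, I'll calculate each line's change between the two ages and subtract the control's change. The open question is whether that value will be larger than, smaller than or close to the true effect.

Subtracting each line's day 1 value removes its starting morphology, and subtracting the control's change removes normal ageing. What remains is the extra remodelling associated with the transgene. The reporter, brief levamisole exposure and segmentation are common to all groups, so their effects should largely cancel. A substantial bias would need something that differs between lines and also changes with age.

Expression is checked only on day 1, so could the transgenes fall silent by day 8 and shrink the difference? They would have to shut down in muscle early enough for the excess protein to clear and the network to recover. That is unlikely here. These are housekeeping promoters from genes serving translation and ribosome production, and integration prevents the mosaic loss seen with extrachromosomal arrays. Strong silencing of repetitive arrays is mainly a germline phenomenon, whereas body wall muscle is somatic and no longer dividing. Promoter activity may ease with age, but a moderate decline from a multicopy array should still leave overexpression, and the day 8 network also reflects the preceding week of exposure.

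The value should therefore be close to the true effect in each line, within the scatter between cohorts. Calculate it separately for each cohort and report the mean and confidence interval, averaging mitochondria within each worm first.

Controls should fragment with age, giving shorter, smaller, rounder and often more numerous mitochondria. A positive value for length or area, with a negative one for circularity, then means less age-related fragmentation than in the control, and the reverse means more. Plot the day 1 and day 8 values alongside it, so that each change can be read against its starting point.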